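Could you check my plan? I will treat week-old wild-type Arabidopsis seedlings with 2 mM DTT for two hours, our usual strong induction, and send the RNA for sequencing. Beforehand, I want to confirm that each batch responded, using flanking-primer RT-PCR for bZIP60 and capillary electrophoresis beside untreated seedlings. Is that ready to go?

Yes, although you are identifying a molecule after a reaction that can imitate it. By-products of a detection step mislead when they are comparable in size to the real signal. With bZIP60, PCR makes a little spliced-size product from unspliced template, probably because of the double hairpin. In unstressed plants that can be the whole peak, so claims of faint splicing require subtracting a genomic DNA background.

Your DTT treatment puts you well outside that range. Strong induction gives far more real product than the artifact supplies, and you need only see that it happened. Use your usual primers and controls, with no correction, and send the batches whose spliced peak rises well above the untreated one.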